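Can a preparation look excellent and still be incomplete? A small RNA that rides loosely on ribosomes may drop off as cells are lysed and their contents spun through sucrose. The ribosomes form sharp peaks, and the RNA is wrongly classed as free.

Cyanobacterial membranes mislead similarly. Treated with EDTA to remove part of ATP synthase, they keep their chlorophyll but shed their light-catching antennae, and so run slower in dim light than they otherwise would. In neither case does the durable core vouch for its attachments.

**Worked case**

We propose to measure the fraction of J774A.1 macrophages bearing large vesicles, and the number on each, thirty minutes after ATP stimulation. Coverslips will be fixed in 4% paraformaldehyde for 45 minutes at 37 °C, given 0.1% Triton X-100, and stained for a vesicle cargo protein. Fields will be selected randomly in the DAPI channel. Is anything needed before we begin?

An association is being measured after a disruptive step, which the weakest links are least likely to survive. The macrophage is the durable core, and vesicles are its passengers, like the RNA and antennae. Detergent would leave plenty of nuclei to select, while making secreting cells appear inactive.

Heavier fixation helps the RNA, and replacement restores the antennae, but the known remedy here is milder permeabilization. Despite fixation, vesicles separate from cells at just 0.01% SDS and 0.004% Triton. Replace the Triton step with 0.0015% SDS and 0.0006% Triton in PBS for 8 minutes at room temperature, followed by one gentle wash. Since immunostaining can still remove about half, report both the vesicle count and the fraction of cells bearing them as lower bounds.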